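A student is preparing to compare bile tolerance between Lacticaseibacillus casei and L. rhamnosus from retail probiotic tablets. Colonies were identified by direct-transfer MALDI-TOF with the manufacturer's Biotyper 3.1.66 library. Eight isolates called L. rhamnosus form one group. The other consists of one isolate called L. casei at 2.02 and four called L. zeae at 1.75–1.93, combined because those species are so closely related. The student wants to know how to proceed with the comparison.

Test the second group for L. rhamnosus before measuring bile tolerance, because the student may be comparing a species with itself.

Question 1: Why is relatedness a poor guide to the grouping?

Answer: Under these conditions, L. zeae calls between 1.7 and 2.0 most likely represent L. rhamnosus, which can miss its own entries despite having thirteen. Even an L. casei call just above 2.0 can be L. rhamnosus. Calls naming L. rhamnosus are generally dependable.

Question 2: How should the five isolates be resolved?

Answer: Review their ranked hits, respot with 70% formic acid, and run L. rhamnosus PCR with primers that exclude L. casei and L. zeae. Known L. rhamnosus must amplify, while those two and L. paracasei must not. Take amplifiable negatives through L. casei and L. paracasei assays, then genome sequencing if needed.

Question 3: When can the groups be redrawn?

Answer: They can be redrawn after an independent assay confirms each assignment, since the pattern is known from just one laboratory. If no L. casei remains, the student must obtain authenticated strains.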